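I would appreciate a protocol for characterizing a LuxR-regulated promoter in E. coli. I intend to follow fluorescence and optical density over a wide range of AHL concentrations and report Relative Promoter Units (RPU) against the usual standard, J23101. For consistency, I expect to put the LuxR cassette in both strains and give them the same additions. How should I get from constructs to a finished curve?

An RPU value comes from two cultures: it is the rate at which your test cells make reporter, divided by the rate in reference cells. Anything that lowers only the reference raises the result. LuxR with AHL represses J23101, removing about three quarters of its output at 20 μM and less at 10 nM to 1 μM. Only certain promoters respond this way, so identical additions would warp your curve, inflating it four- to fivefold at 20 μM.

1. Build both constructs with the same backbone, reporter, ribosome binding site and promoter-reporter junction, so that the ratio reflects the promoters.
2. If the LuxR cassette is on the reporter plasmid, measure both constructs uninduced, with and without it. It can halve a LuxR-repressible promoter's output from a medium-copy vector, though it matters little on a low-copy one. Try keeping it in both strains first, which cancels the effect if both fall by the same proportion.
3. **Give the reference solvent and no AHL.** This is the essential change, and you can adopt it without testing. Where AHL exposure is unavoidable, leave LuxR out of the reference and measure the cassette's effect separately.
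4. Grow the test strain across your doses in the same run, reading fluorescence F and optical density OD at regular intervals.
5. Subtract backgrounds, calculate S = (dF/dt)/OD, and average it over exponential growth.
6. Calculate RPU = S(test at each dose)/S(reference).

The repression is known for TOP10 in supplemented M9 with a low-copy red reporter and strongly expressed LuxR. Before trusting a fully matched reference in another setup, compare it in solvent and at your highest dose, beside an unaffected promoter such as PlacIQ. A drop confined to the reference means specific repression, a shared drop suggests a global effect that a fixed denominator won't correct, and no drop clears matching at that dose.

For your curve, use one solvent-only reference throughout, and state its LuxR and AHL status with the results.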